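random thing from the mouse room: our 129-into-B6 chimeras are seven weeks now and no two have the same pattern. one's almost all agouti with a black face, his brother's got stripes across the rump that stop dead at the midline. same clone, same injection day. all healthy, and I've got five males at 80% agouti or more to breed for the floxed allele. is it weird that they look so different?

Not weird at all, that's just what chimeras look like. Even with one clone on one day, each blastocyst incorporates a different number of ES cells, and their descendants end up in different places. The rump stripes are classic too: skin cell clones spread out separately on the left and right sides, so patches often stop sharply at the midline. The black face is simply an area where B6 cells predominated.

Five healthy males at 80% or more is a good position to be in, and at seven weeks you can set them up now. Give each one or two B6 females and breed all five, since coat contribution is only a rough guide to the germline. Agouti pups show transmission from the 129 cells, but only about half will carry the floxed allele if the clone is heterozygous, so genotype them. If a male gives only black pups over three or four litters, concentrate on the others.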